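How can a reference built from several populations predict bigger lungs than the earlier reference for any one of them? It happens at the oldest ages in pooled lung-function equations. The probable reason is that Europeans, who have the largest predicted volumes, dominate the oldest data. The curve seems to describe ageing alone while partly describing who was measured.

Any comparison is open to this error if the make-up of the sample changes along with the factor of interest.

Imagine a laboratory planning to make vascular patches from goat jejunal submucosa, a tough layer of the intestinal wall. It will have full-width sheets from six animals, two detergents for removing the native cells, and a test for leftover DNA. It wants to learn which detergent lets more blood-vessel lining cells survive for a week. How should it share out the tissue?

Sharing out a sheet decides which parts will speak for each treatment. Detergent corresponds to age in the lung example, and regions of the wall to ancestry groups. If one detergent gets more of a favourable region, it collects the credit, and the laboratory may choose the inferior process.

The analogy cannot say whether such regions exist, but in pigs they do. Smooth and wrinkled tissue lie side by side, and a lengthwise cut can part them. Survival is around 40 percentage points higher on the smooth kind, enough to reverse a ranking, although both pass the DNA test.

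Goats need checking for the same pattern. The laboratory should photograph its sheets and cut across the gut, so that every piece spans the full width, then assign pieces to detergents at random. Seeding any distinct regions separately, or opposite sides if none are visible, should reveal whether location matters. The detergents should then be compared at day 7 within the same region of the same goat.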